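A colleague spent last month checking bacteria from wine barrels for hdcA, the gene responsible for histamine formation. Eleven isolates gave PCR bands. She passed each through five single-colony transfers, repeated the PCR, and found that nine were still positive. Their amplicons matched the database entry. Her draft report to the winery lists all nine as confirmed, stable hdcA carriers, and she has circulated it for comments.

The word "confirmed" is premature. Five transfers can leave detectable template at under a thousandth of a carrier's level, and its sequence would match just as well. None of her checks measured quantity.

She should determine hdcA copies per copy of single-copy tuf by standard-curve qPCR, including a known carrier and a blank. A result around one or higher backs her claim, but one near 0.001 or lower should be reworded as "trace signal". These limits are only lightly tested, so she should settle borderline cases by searching their whole-genome reads for hdcA.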